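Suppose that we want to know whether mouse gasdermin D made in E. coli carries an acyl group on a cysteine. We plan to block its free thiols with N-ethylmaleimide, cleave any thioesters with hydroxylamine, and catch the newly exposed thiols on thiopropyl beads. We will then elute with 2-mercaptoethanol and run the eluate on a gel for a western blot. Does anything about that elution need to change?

No, it doesn't. You may remember that 1 mM 2-mercaptoethanol lowers the number of spots that 2 nM cleaved mouse gasdermin D leaves on washed PI(4,5)P2 bilayers. Labs differ on that result, so anyone counting spots should omit the reductant and check their own protein. But look at where our sample is going. It goes onto a gel, and it never has to bind a membrane. The beads hold it through a disulfide, and reducing that bond is exactly how we get it back. So we elute with 2-mercaptoethanol as planned.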